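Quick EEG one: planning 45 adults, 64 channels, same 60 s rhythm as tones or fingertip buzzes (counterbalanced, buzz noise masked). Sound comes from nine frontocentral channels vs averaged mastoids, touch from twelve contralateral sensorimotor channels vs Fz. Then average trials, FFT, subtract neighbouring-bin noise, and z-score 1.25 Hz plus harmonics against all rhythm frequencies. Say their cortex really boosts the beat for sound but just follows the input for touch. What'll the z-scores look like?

I'm asking what each step does besides its job. The buzzer also makes sound, and Fz sits where auditory responses are large, so leakage could put an auditory beat into the touch trace. With effective masking, that should be negligible, and steady masking noise has no rhythm of its own. The buzzer could also cause electrical pickup, but that would resemble the input and is unlikely to dominate at the scalp.

The different channels and references change amplitude, but z-scoring within each condition cancels overall gain. It doesn't cancel spectral shape, so differing auditory and tactile response waveforms could shift the scores somewhat. Still, beat and non-beat frequencies are interleaved, so a smooth tilt is unlikely to mimic or erase a clear selective boost, provided I use the same frequency set throughout.

I'd therefore expect the mean beat z-score to be higher for sound than for touch. Sound should exceed the score obtained by analysing the stimulus envelope identically, while touch should sit near that stimulus score. That benchmark needn't be zero: it could be negative for a syncopated rhythm or positive for a strongly periodic one. I'd test each modality against it, then compare the two within participants.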